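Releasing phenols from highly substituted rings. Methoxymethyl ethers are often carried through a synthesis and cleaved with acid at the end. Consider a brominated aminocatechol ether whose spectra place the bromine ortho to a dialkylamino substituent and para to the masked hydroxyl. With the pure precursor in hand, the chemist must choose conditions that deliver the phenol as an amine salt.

The acid should match the ring halogen. Bromination of such rings appears to be reversible in acid, so the customary HCl can yield debrominated and chlorinated products. With HBr, the halogen liberated is bromine itself, which can regenerate the desired compound. Add acetyl bromide (4 equivalents) slowly to a 0.1 M solution in dry methanol at −60 °C. Stir for 30 minutes, continue at room temperature for about 12 hours, and evaporate to the hydrobromide. The scope is not well established, so verify a small batch by LC-MS.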